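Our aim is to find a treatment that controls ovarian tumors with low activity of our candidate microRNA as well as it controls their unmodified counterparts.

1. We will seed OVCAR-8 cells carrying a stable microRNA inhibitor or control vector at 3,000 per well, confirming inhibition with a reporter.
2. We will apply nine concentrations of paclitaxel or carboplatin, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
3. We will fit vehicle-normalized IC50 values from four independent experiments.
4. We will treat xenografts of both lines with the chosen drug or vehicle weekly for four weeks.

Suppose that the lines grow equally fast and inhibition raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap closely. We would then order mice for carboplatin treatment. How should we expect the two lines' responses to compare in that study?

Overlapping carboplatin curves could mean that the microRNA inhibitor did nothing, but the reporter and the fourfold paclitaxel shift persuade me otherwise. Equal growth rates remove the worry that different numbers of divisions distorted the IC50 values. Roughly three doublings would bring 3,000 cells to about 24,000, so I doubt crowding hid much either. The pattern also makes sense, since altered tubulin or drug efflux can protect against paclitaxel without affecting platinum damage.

But would a carboplatin difference have appeared by 72 hours? The drug forms DNA adducts slowly, and damaged cells can remain arrested and attached for days before dying. Sulforhodamine B stains their protein along with that of cells that will recover. One line could be largely doomed and the other largely recovering while their wells look alike. Complete kill at the top dose says little about delayed death at lower doses, and four experiments simply repeat the same early reading. The paclitaxel shift shows only that three days is long enough for paclitaxel.

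Four weeks of tumor growth will depend on lasting survival, so I cannot yet predict equal responses. The inhibited tumors could prove substantially more resistant.

Before ordering mice, I would run 72 and 120 hour carboplatin exposures side by side, extending the doses downward and seeding so that untreated wells keep growing throughout. If the inhibited line becomes more resistant at the later time, I would reconsider the drug. If the curves still overlap, I would place the order.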